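In delayed-movement recordings, it is usual to assume that handrest sensors and a strict video threshold leave accepted trials motionless. Yet trials that pass even a 1–2% stillness threshold can contain movements that reveal the instructed hand. Delay-period motion can predict the hand on roughly three trials in four, where chance is half. This is known from a single animal, and not every animal shows it.

An animal with informative motion can also show transient hand tuning shortly after the cue, which an animal with uninformative motion lacks. Tiny premature movements may be the reason, although a real cue or selection signal specific to that animal or hemisphere could look the same.

This pairing can occur in macaque areas AIP and F5 during delayed grasping, with a tone cueing the hand. Whether it extends to other tasks, species or trackers isn't established, so check there too. Grip and orientation tuning appear unaffected. Grip type is not decodable from a trace combining hand luminance and position, so the usual assumption holds for grip at that resolution, though such a trace could miss finger shaping.

Start by storing continuous motion and decoding each instruction from accepted trials with a cross-validated linear classifier, separately for each animal. Take the motion reference before the cue, decode across both cue and delay, and compare against shuffled labels. The check has caught something if real labels reliably beat shuffled ones. That flags a possible confound without removing it. Then see whether the tuning also appears in animals whose motion is uninformative.

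To describe what animals share, run demixed principal component analysis on the pooled data and on each animal. Keep only pooled components that correlate at 0.6 or more with a component in every animal, and reconstruct activity from those. Compared with unfiltered data, this largely removes the animal-specific hand transient and keeps F5's delay-period hand tuning. Expect to lose about 5% of the variance, mostly unrelated to hand. The resulting agreement between animals is partly built in, and it doesn't show that the removed signal came from movement.

Let the motion check decide how you interpret the tuning. If decoding stays at the shuffled level, a camera-visible confound is unlikely, and the usual reading remains reasonable. If decoding exceeds that level, compare firing between instructions in trials matched for motion and in equally sized random subsets. Treat tuning that vanishes only with matching as movement-linked, and keep tuning that persists as a candidate cue or selection signal.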